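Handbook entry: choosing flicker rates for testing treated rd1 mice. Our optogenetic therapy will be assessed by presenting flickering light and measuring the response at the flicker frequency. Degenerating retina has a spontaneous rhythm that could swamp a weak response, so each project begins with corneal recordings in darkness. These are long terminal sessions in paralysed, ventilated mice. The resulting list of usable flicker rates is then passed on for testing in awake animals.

1. Anaesthetise with intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). Urethane suits long sessions, but it slows the rhythm to 7-8 Hz and narrows it to about 1 Hz. You would approve 12 Hz flicker, which falls inside the 10-15 Hz band seen under ketamine/xylazine.
2. Omit diazepam, which nearly abolishes the rhythm. Avoid isoflurane and barbiturates, which also enhance GABA-A signalling.
3. Give 10% ketamine top-ups before the hour is up. Establish the schedule in unparalysed mice, because paralysis hides reflexes.
4. Secure surgical anaesthesia and ventilation before giving pancuronium (0.4 mg/kg intraperitoneally). Monitor heart rate continuously and supplement at any sign of arousal.
5. Average spectra from clean five-second epochs, then fit log power as an aperiodic background plus Gaussians. Full width at half maximum is 2.355 standard deviations.
6. Keep flicker rates outside the median band, widened to cover differences between animals. Expect to exclude at least 5 Hz around 11-13 Hz.
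7. Check an awake baseline before finalising the list, because the evidence comes from few animals, all anaesthetised.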